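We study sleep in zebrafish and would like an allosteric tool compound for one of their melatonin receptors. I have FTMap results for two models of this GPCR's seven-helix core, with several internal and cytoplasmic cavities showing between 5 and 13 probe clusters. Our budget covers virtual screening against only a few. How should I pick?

Sort the hot spots within each model and take the cavities holding the best three. Do not insist on the soluble-protein minimum of 16 clusters, since GPCR modulators can bind tightly where the strongest spot has only seven. Add FTSite's three leading sites, plus any cavity that climbs into the top three when its adjacent spots, roughly 5 Å apart, are summed. Qualifying in either model counts. Set aside the melatonin and lipid sites. Summing is little tested and false positives are unquantified, so rehearse on a receptor with a known modulator and confirm hits experimentally.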